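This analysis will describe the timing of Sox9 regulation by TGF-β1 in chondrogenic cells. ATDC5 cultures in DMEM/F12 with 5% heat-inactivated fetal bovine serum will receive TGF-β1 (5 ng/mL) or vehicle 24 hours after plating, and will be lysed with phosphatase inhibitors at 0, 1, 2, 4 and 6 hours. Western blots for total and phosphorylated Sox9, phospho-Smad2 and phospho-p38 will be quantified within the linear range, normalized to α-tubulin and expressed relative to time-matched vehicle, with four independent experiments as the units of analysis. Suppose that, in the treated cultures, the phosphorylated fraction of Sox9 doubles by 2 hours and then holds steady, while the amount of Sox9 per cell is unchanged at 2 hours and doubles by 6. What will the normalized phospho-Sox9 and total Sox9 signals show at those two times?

Let's write the phospho-Sox9 signal as the amount of Sox9 multiplied by its phosphorylated fraction, since we are normalizing to tubulin. Then we can check whether the handling distorts either term.

Serum brings some TGF-β, and the carrier and dosing disturbance could briefly stimulate p38, but time-matched vehicle cultures share these effects. Phosphatase inhibitors preserve the modification during lysis. The lysis buffer could leave some chromatin-bound Sox9 behind, but that would mislead us only if treatment substantially changed the fraction recovered, and nothing here suggests it does. Tubulin would need to double per cell to hide the rise in Sox9, which is implausible for such an abundant, stable protein within six hours.

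We might also wonder whether ATDC5 cells behave like primary chondrocytes. That limits how far we generalize, but cannot change what these blots report about these cultures.

So, relative to time-matched vehicle, at 2 hours we expect phospho-Sox9 to be about twofold and total Sox9 to be unchanged. At 6 hours, we expect phospho-Sox9 to be about fourfold and total Sox9 about twofold. Dividing phospho by total gives twofold at both times, so the later rise reflects more Sox9 protein with the same phosphorylated fraction.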